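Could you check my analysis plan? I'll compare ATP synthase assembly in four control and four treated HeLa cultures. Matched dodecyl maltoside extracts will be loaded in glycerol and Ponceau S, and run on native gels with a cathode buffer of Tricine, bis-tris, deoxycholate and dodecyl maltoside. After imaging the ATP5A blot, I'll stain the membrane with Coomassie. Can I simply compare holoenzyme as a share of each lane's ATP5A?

That ratio assumes the complexes stay together while being sorted, and a procedure that shakes parts loose makes any assembly look unfinished. For ATP synthase, Coomassie is a recognised offender, since it can free F1 from Fo during blue-native electrophoresis and depress exactly this ratio.

To do so, however, it must meet the enzyme before or during the run. Your recipe is high-resolution clear-native PAGE, and the stain arrives after the bands have been separated, transferred and imaged.

Go ahead. Using unsaturated exposures, divide the signal near 610 kDa by all the ATP5A in the lane, including free subunit near the front. Treat each culture as one replicate, and report the fractions as semi-quantitative.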